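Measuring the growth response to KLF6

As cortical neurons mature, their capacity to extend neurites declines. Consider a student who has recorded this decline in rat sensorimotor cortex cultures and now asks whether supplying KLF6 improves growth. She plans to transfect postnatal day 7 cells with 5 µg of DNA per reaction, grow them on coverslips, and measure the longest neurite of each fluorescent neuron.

Her most consequential choice is how to make those neurons fluoresce. Joining KLF6 to mCherry through a 2A peptide seems efficient, particularly since its relative VP16-KLF7 remains active in that format. With KLF6, however, as little as a third or so of the added growth may survive. The mechanism is unknown, and red fluorescence gives no assurance of activity.

She should instead mix 4 µg of a CMV plasmid encoding untagged KLF6, complete with stop codon, and 1 µg of an EGFP plasmid. Control reactions receive 4 µg of the corresponding EBFP vector plus the same reporter. At these proportions, the great majority of green cells express both plasmids, which she should confirm by staining for KLF6.

After two or three days, she traces βIII-tubulin in at least 200 green neurons per group and compares culture means from three or more litters.

The penalty for linkage has not been widely replicated. A linked vector is acceptable if, tested in parallel, its gain over control nearly equals that of untagged KLF6.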